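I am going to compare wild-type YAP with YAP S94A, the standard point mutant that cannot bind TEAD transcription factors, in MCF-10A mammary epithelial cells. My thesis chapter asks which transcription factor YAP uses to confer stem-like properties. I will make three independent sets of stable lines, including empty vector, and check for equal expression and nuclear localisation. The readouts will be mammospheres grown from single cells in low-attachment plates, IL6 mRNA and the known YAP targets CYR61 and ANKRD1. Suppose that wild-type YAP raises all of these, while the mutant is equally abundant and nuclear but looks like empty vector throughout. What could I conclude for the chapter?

A mutant can look inactive simply because it is unstable or excluded from the nucleus, but equal abundance and localisation would remove both explanations. Three independent sets of lines would also make an accident of integration unlikely. Mammosphere counts can be inflated by aggregation, although starting from single cells limits this, and clumping would not readily explain the accompanying transcriptional changes. The difference between the two proteins would therefore be credible.

The harder issue is what the mutation removes. Serine 94 forms hydrogen bonds with TEAD, and replacing it disrupts binding. That does not establish that every other interaction survives. Another factor could contact the same region of YAP, or bind only to the assembled YAP–TEAD complex, and S94A would lose that partner too. CYR61 and ANKRD1 confirm the loss of TEAD-driven transcription, but since no readout remains active in the mutant, nothing shows that the defect is confined to TEAD.

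There is also a gap between being required and choosing the genes. If TEAD alone directs YAP to stemness genes, the mutant should fail throughout. If another factor recruits YAP–TEAD to genes such as IL6, it should again fail throughout. It should also fail if a different partner uses the same surface. All three mechanisms predict the proposed result, so further replicates could not separate them, yet they give different answers to the chapter's question.

The supportable conclusion is that YAP needs an intact serine 94 region to promote mammospheres and induce these genes. TEAD involvement is likely, but naming it as the factor that confers stem-like properties carries a substantial risk of overlooking a partner. Before making that claim, deplete the TEADs in cells expressing wild-type YAP to test necessity, and test whether a YAP-independent activator such as TEAD–VP16 reproduces the phenotype. Induction of CYR61 and ANKRD1 without IL6 or spheres would point towards an additional factor.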